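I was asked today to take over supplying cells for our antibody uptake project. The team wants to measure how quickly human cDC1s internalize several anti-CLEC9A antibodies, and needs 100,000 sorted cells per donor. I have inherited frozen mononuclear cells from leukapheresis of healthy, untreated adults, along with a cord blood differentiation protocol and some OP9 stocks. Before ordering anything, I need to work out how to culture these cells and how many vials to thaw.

Progenitors from non-mobilized blood are scarce, around 15,000 per 100 million mononuclear cells, and they may refuse to expand in cytokines alone. They also tend to grow weakly when all the stroma is OP9. That makes my inherited protocol a gamble. My most important choices are to omit pre-expansion and to use human bone marrow mesenchymal stromal cells (MSCs) instead of parental OP9. I can hope for about 100-fold expansion, some ten times the live output on OP9/OP9-hDLL1, with more of it cDC1-like. Presumably the MSCs sustain growth while hDLL1 delivers the Notch signal.

The day before sorting, I will lift the feeders with 0.05% trypsin and irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Each well of a round-bottom 96-well plate gets 2,250 MSCs and 750 OP9-hDLL1 in IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

After 24 hours, I will rinse off loose feeders and add 1,000 CD3−CD19−CD34+c-KIT+ cells per well. They need 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. I will exchange half the medium, cytokines included, every six to seven days.

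The support for this comes from one laboratory, and results elsewhere are mixed, with serum-free OP9 cultures also reported to work. I should therefore run a pilot with OP9/OP9-hDLL1 wells alongside, sampling between days 14 and 21 to pick my harvest day.

I will sort XCR1+CLEC9A+ cells, since cDC2-like cells will be present and CD141 also stains the CD14+ monocytic cells. The number of progenitors I need is 100,000 divided by the product of gated yield per progenitor and sorting recovery. Broadly defined cDC1-like cells run to several dozen per progenitor, but my stricter gate will give fewer. The pilot will set the vial count, and I will scale by adding wells.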